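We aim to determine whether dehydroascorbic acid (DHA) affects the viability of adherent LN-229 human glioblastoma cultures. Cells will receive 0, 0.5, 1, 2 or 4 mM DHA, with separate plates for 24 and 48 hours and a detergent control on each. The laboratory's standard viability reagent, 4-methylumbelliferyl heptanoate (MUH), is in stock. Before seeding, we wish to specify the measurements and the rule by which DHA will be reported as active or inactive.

DHA will not be declared inactive from MUH data alone. Every well will also be stained with sulforhodamine B (SRB), because in glioblastoma cells MUH shows little response to 4 mM DHA even where SRB is reduced by up to approximately half at 24 hours. By 48 hours the SRB effect is more evident, and MUH remains nearly unchanged. Close replicates and a successful detergent control will not count as validation of a flat curve, since neither demonstrates sensitivity to a partial loss.

At each time point, the plate will be washed with phosphate-buffered saline (PBS) and incubated for 60 minutes at 37 °C with 100 µg/mL MUH in medium that contains neither serum nor phenol red. Fluorescence will be recorded at 460 nm. Two washes with cold PBS will follow immediately, and then fixation for 30 minutes in 10% trichloroacetic acid at 4 °C. Standard SRB staining and an absorbance reading will complete the measurements.

For each assay and time point, results will be calculated as:

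percent of control = 100 × signal in treated wells / mean signal in untreated wells.

The main comparison will be between the MUH and SRB percentages at 4 mM. It is not established that the discrepancy extends to lower concentrations, so these will undergo the same comparison with no presumption that MUH is correct there.

Both readouts will be reported with their replicate scatter. Any SRB decrease will be stated in terms of attached cell protein and will not be converted to a percentage of cells killed, because reduced growth and detachment also lower the stain.

If neither readout changes, we will report that no effect was detected under these conditions. If SRB decreases beyond replicate scatter while MUH is flat, SRB will govern the conclusion, and DHA will be reported as active at that dose and time.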